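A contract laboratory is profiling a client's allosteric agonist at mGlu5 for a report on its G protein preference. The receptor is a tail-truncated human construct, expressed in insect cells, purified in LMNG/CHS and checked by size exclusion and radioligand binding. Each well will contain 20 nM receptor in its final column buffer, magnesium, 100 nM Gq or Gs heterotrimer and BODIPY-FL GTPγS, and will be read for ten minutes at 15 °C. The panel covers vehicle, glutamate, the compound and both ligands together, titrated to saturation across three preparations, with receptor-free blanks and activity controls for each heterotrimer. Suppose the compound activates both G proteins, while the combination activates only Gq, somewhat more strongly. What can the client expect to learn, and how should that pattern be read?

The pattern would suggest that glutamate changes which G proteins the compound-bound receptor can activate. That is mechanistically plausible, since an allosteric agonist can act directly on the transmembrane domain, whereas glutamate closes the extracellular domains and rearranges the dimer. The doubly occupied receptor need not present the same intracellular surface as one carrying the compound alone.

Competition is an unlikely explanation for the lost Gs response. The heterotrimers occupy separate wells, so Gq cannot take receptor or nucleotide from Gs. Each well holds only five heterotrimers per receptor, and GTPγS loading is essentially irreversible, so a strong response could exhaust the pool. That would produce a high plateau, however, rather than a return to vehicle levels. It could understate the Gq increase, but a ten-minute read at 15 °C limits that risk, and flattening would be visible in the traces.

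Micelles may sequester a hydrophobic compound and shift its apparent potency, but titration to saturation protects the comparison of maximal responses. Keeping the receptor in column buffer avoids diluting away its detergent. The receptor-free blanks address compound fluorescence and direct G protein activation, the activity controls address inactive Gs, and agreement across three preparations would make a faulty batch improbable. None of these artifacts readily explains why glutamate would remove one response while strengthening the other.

Before crediting the ligands, it is worth asking which condition none of these controls varies. The receptor is always in detergent. G protein preference depends on the relative stability of transmembrane conformations, and a micelle, even with CHS, packs around those helices differently from a bilayer. With both ligands bound, it might disfavor a state needed for Gs while leaving Gq coupling intact. That is only a possibility, but it predicts the same data as true ligand-directed selectivity, so this panel cannot separate them.

The laboratory should split a preparation and run all four ligand conditions against both G proteins in detergent and in lipid nanodiscs, each with its own vehicle baseline. Recovery of the combination's Gs response in nanodiscs would show that the loss depends on the receptor's surroundings. The same selective loss in both would support a preference imposed by the ligands. Until then, the client should be told that Gs activation was undetectable in LMNG/CHS and that the missing bilayer may be responsible.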